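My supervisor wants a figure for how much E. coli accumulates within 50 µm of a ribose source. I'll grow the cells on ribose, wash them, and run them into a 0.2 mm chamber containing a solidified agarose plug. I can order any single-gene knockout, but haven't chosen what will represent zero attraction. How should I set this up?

Whatever represents zero has to reach a narrow space beside a solid as easily as your test cells do. Flow tends to skirt such spaces, leaving the last stretch to each particle's own movement, which is very slow for a drifting cell.

That counts against the tempting order, a flagellin knockout. Its scarcity near the gel would make even a feeble ribose response look enormous. Non-swimmers can be virtually missing there and only level off farther out, probably because loading leaves a still, cell-free layer.

Order the Trg receptor knockout, which swims but doesn't follow ribose, and confirm its motility. Run it with ribose plugs, which also controls for metabolism, and run the parent with buffer-only plugs. Image about four plugs each at one fixed time between 15 and 30 minutes. Count in 10 µm bands from the agarose edge, scale to the plateau, and quote accumulation relative to these swimmers.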